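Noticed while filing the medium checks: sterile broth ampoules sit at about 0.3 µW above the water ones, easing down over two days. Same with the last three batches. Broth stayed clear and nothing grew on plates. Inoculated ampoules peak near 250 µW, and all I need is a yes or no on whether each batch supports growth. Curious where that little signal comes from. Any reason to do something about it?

No, there's nothing you need to do. The offset is about 0.1% of your growth peak, so it can't affect a yes or no call, and any batch giving the usual peak passes.

The signal is most likely slow chemistry in the broth itself. Sterile medium isn't completely inert, and a calorimeter is sensitive enough to notice:

- Sugars, peptone components and any reducing agents react slowly with oxygen in the liquid and headspace. The heat output fades as the most reactive material is used up.
- Browning reactions between sugars and amino compounds, started in the autoclave, can continue faintly at incubation temperature and may contribute a little.

Ampoules and seals also give off small signals as they settle after closing, but your water ampoules should share those, which is why the difference points to the broth. The amount is tiny, as 0.3 µW sustained for two full days comes to only about 0.05 J.

Nothing here suggests contamination. A growing contaminant would give a rising signal, whereas yours declines, repeats across batches, and comes with clear broth and clean plates.

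I'd add a line to the records saying that sterile broth normally reads about 0.3 µW above water and declines over two days, so the next person doesn't wonder about it. Keep running the sterile ampoule with each batch, and take another look only if one starts climbing steadily or turns cloudy. If you ever move on to measuring signals of just a few microwatts, subtract a blank from the same batch, or use that broth in the reference ampoule.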